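**Choosing a harvest date**

If drug-treated T cells hold as many HIV reporter copies as controls after a week, the drug seems not to have blocked integration. That reading can be wrong when the drug also silences the virus. Control cells expressing viral genes are probably outgrown, which erases the early difference.

Yeast colonies can mislead too. When an editing plasmid has two matching GAL1 promoters, the fastest growers tend to lack the edit, probably because they have recombined away the editing equipment. In each case, multiplication before measurement seems to shift the population towards unburdened members.

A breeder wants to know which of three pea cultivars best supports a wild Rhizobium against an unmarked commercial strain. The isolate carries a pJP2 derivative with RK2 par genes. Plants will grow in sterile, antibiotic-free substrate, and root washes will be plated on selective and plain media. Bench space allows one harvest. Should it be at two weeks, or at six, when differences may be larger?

Waiting allows more divisions between adding a label and reading it, and so more opportunity for descendants without it to accumulate. The plasmid corresponds to the active virus or intact editor, and the cultivars to the treatments being compared. Loss would lower the isolate's apparent share, and a cultivar that supported more divisions might even look a worse host. Sampling early helps with T cells, but here it could miss the competition of interest without guaranteeing retention.

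Such plasmids are readily lost by around a quarter of wild isolates tested, despite par. Whichever date suits the breeding question, reserve pots of each cultivar for the marked isolate alone. At that harvest, plate nonselectively and patch at least 100 colonies onto antibiotic. If retention is near 100%, analyse the counts directly. If it is lower, assign sensitive colonies from the mixtures by strain-specific PCR before comparing cultivars.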